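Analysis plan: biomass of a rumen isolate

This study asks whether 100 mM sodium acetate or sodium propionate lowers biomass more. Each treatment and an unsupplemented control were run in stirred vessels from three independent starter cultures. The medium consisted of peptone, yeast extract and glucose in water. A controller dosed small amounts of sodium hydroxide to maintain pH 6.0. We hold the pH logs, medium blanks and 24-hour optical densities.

A hasty report would be wrong to dismiss these differences as buffer artifacts. That concern arises when concentrated acids share a medium with strong buffer, which can intensify or reverse their effects despite being harmless alone. Such experiments need each acid tested without added buffer and at several concentrations. Here the recipe has no added buffer and titration holds the pH, so the ordinary comparison applies.

1. We will confirm from the logs that each vessel stayed at its set point.
2. We will subtract the appropriate medium blank from every reading.
3. We will calculate percentage inhibition as 100 × (1 − treated density/control density), pairing vessels from the same starter.
4. We will fit corrected density against treatment, with starter culture as a block.
5. We will report each acid's difference from the control, and the difference between the acids, with Tukey-adjusted 95% confidence intervals.

No additional runs are required. Our conclusions will describe these sodium salts at 100 mM, for this isolate in this medium at pH 6.0.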